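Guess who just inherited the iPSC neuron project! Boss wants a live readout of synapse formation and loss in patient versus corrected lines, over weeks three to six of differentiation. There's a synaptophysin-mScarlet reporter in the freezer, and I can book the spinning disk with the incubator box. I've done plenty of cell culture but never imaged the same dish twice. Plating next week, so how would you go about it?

Congratulations! I'd label sparsely, revisit the same axons for counts and short movies each week, and use this first plating as a pilot.

1. Check the reporter. Assuming it's lentivirus with a neuronal promoter, try three doses around days 7 to 10, aiming to label 5 to 10% of neurons. Coexpress cytosolic GFP if possible, to distinguish lost puncta from dying axons.

2. Plate about 50,000 cells/cm² in glass-bottom 24-well plates coated with PEI and laminin. Add astrocytes, which help both attachment and synapse formation. Put both lines on each plate, with at least three wells each and water in spare wells.

3. Switch gradually to phenol red-free BrainPhys before week three. Change half the medium twice weekly, after imaging.

4. Prewarm the box for two hours at 37°C with humidified 5% CO2, then let the plate settle for 20 minutes.

5. Use a 60x objective, hardware autofocus and 561 nm excitation. Start with low power, 100 to 200 ms exposures and 0.4 µm steps through 6 to 8 µm, keeping settings identical between lines.

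6. Image five fields per well at 0, 24 and 48 hours each week for density. Transport packets look like synapses, and even large young terminals can move, split or merge, so daily matching can score one relocation as a loss plus a gain. To see how mobile yours are, film one field per well every 30 seconds for up to 30 minutes.

7. Score net density change from the daily stacks, and movement, splitting and merging from the movies. Report formation and loss separately only if movement beyond your matching radius is negligible in both lines at each age. Work blind to genotype, eventually across at least three independent differentiations, which are your replicates.

8. Fix at week six and stain for MAP2 and Homer1 to see what fraction of puncta have postsynaptic partners. Compare with unimaged wells to check for light damage.

Practice finding your cells again beforehand: mark the plate, save coordinates relative to that mark, and take a 10x map.

This timing suits NGN2 neurons. Small-molecule differentiations may have few synapses by week six, so you may need to start later. If clumping defeats tracking, weekly fixed sister wells still give you net synapse density.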